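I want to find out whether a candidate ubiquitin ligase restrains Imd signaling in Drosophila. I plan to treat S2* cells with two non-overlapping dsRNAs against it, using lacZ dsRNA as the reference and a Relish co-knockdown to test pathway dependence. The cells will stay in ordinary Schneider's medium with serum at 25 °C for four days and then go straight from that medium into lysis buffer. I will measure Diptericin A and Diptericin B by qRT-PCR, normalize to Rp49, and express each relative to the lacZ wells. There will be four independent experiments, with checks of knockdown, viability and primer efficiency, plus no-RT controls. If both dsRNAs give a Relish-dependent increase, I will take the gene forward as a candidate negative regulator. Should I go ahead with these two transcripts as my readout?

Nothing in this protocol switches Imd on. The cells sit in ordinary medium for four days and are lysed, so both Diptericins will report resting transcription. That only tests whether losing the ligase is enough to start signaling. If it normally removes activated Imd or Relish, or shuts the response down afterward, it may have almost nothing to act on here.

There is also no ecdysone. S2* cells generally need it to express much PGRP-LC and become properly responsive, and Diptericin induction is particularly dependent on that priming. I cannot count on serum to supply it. But does my decision need a full response to bacteria? I am only proposing to advance the gene if its loss raises expression. Missing priming or stimulation could cost me some kinds of regulator, so a flat result will not exclude the ligase, but neither would undermine a reproducible increase.

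The readout itself would worry me if the lacZ cells were already making Diptericin as fast as they could. That may happen after a strong infection, although reports are mixed, and removing a brake would then add little. My cells go straight from ordinary medium into lysis buffer, so they should be far below any ceiling. Both transcripts have plenty of room to rise, which I can confirm from the lacZ Ct values I will already have.

Two independent dsRNAs make a shared off-target effect unlikely, the Relish co-knockdown tests pathway dependence, and the viability and no-RT checks cover dying cells and genomic DNA. I will go ahead with Diptericin A and B as planned, and take the gene forward if both dsRNAs give a Relish-dependent increase.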